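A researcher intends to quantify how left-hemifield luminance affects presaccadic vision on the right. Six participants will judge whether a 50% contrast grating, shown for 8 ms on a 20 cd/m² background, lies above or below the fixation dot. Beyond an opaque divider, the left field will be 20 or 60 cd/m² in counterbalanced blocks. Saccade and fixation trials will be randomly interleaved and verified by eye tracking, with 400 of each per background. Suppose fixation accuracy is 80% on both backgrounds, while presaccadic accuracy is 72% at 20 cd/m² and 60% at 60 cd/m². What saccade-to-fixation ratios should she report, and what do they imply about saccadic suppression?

I am comparing presaccadic with fixation trials within each background, so I first ask whether fixation is a fair baseline. A 50% contrast grating sounds easy, and a ceiling could conceal a general luminance effect. But it lasts only 8 ms, and fixation accuracy is 80%, midway through the usable range. For that to be a ceiling, observers would have to guess blindly on about 40% of trials, which is implausible. A general loss of visibility large enough to take 72% down to 60% would plainly lower fixation accuracy too.

Next I wonder what else changes with the brighter left field. Pupil size, adaptation and scattered light could all differ despite the divider. However, interleaving means that both trial types share those conditions, and the unchanged fixation score shows that their net effect on visibility is small.

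I also ask whether dividing accuracies cancels what it should. Guessing contributes a 50% floor, so raw ratios understate the loss of sensitivity. Subtracting chance gives 22/30 and 10/30, or 0.73 and 0.33, and converting to d′ gives ratios of roughly 0.69 and 0.30. The size depends on the scale, but with identical baselines the ordering cannot change.

I would have her report accuracy ratios of 72/80 = 0.90 at 20 cd/m² and 60/80 = 0.75 at 60 cd/m², labelled as ratios of proportion correct. They show presaccadic suppression on both backgrounds, and stronger suppression in the right hemifield when the left is brighter, with no corresponding change in vision during fixation.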